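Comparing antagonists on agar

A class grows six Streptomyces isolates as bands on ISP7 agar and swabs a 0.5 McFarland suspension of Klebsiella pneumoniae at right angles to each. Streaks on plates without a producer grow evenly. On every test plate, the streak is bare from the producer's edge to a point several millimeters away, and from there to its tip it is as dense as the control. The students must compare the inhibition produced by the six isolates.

Measure from each producer's edge to the start of growth, and compare these gaps in millimeters. A gap misleads when an indicator grows near the producer but thins or vanishes farther out, as Klebsiella can on ISP7. Each affected stretch must then be measured separately. Here, however, every streak has one clear zone beginning at the producer, followed by growth that matches the control to the tip. The gap therefore captures all the visible inhibition, and the isolate with the widest gap inhibits the longest stretch under these conditions.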